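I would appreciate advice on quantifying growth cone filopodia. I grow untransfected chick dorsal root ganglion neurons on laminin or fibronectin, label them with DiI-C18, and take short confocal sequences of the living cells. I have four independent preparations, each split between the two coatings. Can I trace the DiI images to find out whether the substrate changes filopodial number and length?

Yes, go ahead with DiI. It can mislead when an overexpressed membrane protein such as M6a induces very thin, actin-poor tubules that the dye fills incompletely. One group then loses more counts and length than the other, and you would trace the protein's tag against a similarly tagged membrane control. Your neurons are untransfected, and you are measuring ordinary growth cone filopodia, so that source of bias is absent. Imaging them alive also leaves no fixation loss to consider.

1. Code the files so that the scorer does not know the coating.
2. Set a minimum length and a rule for choosing growth cones before you begin.
3. Select frames by the same rule in every sequence, since filopodia extend and retract.
4. Trace each filopodium from the growth cone margin to its tip, recording its length and the number per growth cone.
5. Summarize each coating within each preparation, and compare the four pairs of values.

Report the difference with its confidence interval. You do not need new constructs or another stain.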